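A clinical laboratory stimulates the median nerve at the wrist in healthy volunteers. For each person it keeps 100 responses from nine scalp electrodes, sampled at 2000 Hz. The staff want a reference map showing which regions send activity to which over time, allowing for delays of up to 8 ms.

1. How should they build the map?

They should run a General Linear Kalman Filter on every response individually, starting with 16 lags and adaptation constants of 0.02, then average the squared partial directed coherence. Peaks will appear somewhat late.

2. Why not model all responses together?

At this rate, overfitting can hide the real sender. Pooling needs downsampling or far lower constants.

3. Would accurate signal prediction validate the map?

No, because wrong networks can predict well. They should confirm that contralateral somatosensory outflow leads, especially as these settings are lightly tested.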